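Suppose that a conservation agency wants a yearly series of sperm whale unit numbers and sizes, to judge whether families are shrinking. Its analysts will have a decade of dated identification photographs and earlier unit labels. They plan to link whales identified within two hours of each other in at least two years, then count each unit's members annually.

This rule never counts time apart, so gradually merging families can be counted as one years too early, a pattern known from one Eastern Caribbean population. Before counting, retain earlier labels and compare each year's same-day identification rates within and between the former units, excluding mother–calf pairs. Much lower rates between them show a gap, which may reflect separation or incomplete photography. For persistent gaps, first try labelled subsets within one unit. Where distinct units steadily converge, a workable course is to date the merger and count them separately until then.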